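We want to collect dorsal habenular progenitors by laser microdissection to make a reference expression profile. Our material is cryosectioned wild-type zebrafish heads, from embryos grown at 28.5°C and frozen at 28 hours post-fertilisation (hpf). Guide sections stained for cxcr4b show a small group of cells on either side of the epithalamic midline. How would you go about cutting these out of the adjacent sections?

Two neighbouring populations produce cxcr4b signal here. Pineal projection neurons stain bilaterally by 28 hpf, when the habenulae contribute at most a few left-sided cells. Cutting out your groups would therefore yield mostly pineal RNA.

Freeze fresh heads at roughly 36 hpf, verifying on guide sections that habenular staining has become consistent. Add nuclear and HuC/D counterstains, map the pineal by its shape and position, and capture only the positive tissue flanking it. Before sequencing, confirm that the corresponding territory, in front of the tectum, expresses brn3a in siblings at 48 hpf.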